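A tool aimed at a whole cell population usually misses some members, and these blur the contrast that the experiment depends on.

In larval zebrafish, a genetic kill switch triggered during rapid growth spares some of the pancreas's enzyme-producing cells, probably because immature cells express the switch too late. The remnant regrows and can conceal a slower recovery, apparently from progenitors.

In newly injured mouse hearts, a fluorescent reporter misses most activated fibroblasts, probably because it lags behind activation. The "negative" sample therefore contains many activated cells, and differences shrink. In both cases, a group supposedly free of certain cells still holds them.

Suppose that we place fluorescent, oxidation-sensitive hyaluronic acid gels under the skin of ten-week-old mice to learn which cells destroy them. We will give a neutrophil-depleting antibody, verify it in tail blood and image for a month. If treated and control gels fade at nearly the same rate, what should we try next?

Here the supposedly empty group is the treated implant. Blood can be almost clear while neutrophils continue entering the gel, and these few probably supply sufficient oxidant. Moving on to another lineage could mean abandoning the right one. Waiting helps in fish and heart, but offers no cure for continual recruitment.

Unchanged degradation after depletion does not show that other cells are responsible. Count neutrophils in explants on day 1 and near the control half-life, including intracellular Ly6G staining. Next, test matched gp91phox-deficient mice, which lack the phagocyte oxidative burst, expecting gels to persist for a couple of months. Finally, irradiate normal hosts and transplant stem cells. A plateau that ends as neutrophils arrive supports a key role for them, although neither test excludes macrophages.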